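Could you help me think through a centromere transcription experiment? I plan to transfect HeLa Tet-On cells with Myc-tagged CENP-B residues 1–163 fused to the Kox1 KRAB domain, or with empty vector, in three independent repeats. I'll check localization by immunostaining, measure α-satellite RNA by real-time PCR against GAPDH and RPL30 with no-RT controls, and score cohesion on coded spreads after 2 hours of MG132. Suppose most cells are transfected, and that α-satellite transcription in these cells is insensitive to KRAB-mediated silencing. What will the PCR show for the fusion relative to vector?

The fusion has two working parts. KRAB recruits KAP1 and its silencing machinery, which by your assumption does nothing to α-satellite transcription. Residues 1–163 contain the CENP-B DNA-binding domain, which binds the 17-base-pair CENP-B boxes throughout centromeric α-satellite. Empty vector supplies neither part, so the PCR will stay flat only if occupying those boxes also has no effect.

That is not a safe assumption. A transfected fragment is likely to be in considerable excess over endogenous CENP-B and will compete for the same sites. It lacks the acidic and dimerization regions of the full protein, so it replaces a protein that organizes centromeric chromatin with one that cannot do the whole job. This happens on the very repeats you are measuring, and with most cells transfected, the effect would not be diluted away.

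Which way would it push? CENP-B helps recruit heterochromatin factors to these repeats, so displacing it could relieve repression and raise the RNA. It also supports open centromeric chromatin, and a bound fragment might obstruct polymerase, so the direction is not certain. Your planned controls cannot separate these effects from those of KRAB. Immunostaining confirms targeting, no-RT reactions exclude DNA contamination, and the reference genes correct for input.

Add Myc-tagged CENP-B 1–163 alone, or better still the same fusion with a repression-dead KRAB, at matched expression and centromeric staining. Include it in the cohesion scoring too.

You therefore cannot count on the fusion matching vector. My best guess is a modest rise in α-satellite RNA, caused by the targeting domain, though its direction and size need measuring. What your assumption does predict is that the fusion will match the targeting-domain control.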